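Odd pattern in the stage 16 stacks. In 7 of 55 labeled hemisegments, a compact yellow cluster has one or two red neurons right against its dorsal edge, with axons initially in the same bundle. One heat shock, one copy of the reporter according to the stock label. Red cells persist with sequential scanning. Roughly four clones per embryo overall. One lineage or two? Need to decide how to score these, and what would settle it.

Probably one lineage. If this is Flybow, recombination appears to occur after the neuroblast delaminates, often after its first division, so the first-born neurons, which lie dorsally, can take a different color from later progeny. Chance predicts roughly four or five double hits among 55 hemisegments, but rarely with this consistent position and shared bundle.

For now, score them as "probable single lineage, two colors," keep separate counts, and analyze with and without them.

1. Compare the combined cell number and projections with DiI reference lineages, since your single-color clones may lack first-born cells. Red cells matching that lineage's earliest neurons, such as aCC and pCC in NB1-1, support one lineage and need no new experiment.
2. Check copy number. If yellow means red plus green, suspect two copies.
3. Shorten the shock to give about one clone per embryo. Independent neighbors should fall about fourfold as a fraction of labeled hemisegments. Related pairs should stay above chance, though they too may decline if they need two switches.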